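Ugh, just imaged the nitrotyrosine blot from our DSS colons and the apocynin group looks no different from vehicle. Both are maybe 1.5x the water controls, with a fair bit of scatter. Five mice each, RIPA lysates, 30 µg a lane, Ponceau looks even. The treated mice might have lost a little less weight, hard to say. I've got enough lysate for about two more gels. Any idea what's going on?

My best bet is that the assay has too little window to show an effect. With only a 1.5x rise, even halving the excess would vanish in the scatter with five mice. If your primary is a mouse monoclonal, that rise could also be endogenous IgG, which increases in inflamed colon and is detected by the anti-mouse secondary. Strong bands at 50 and 25 kDa would be the clue.

Spend one gel on duplicate sets of water, vehicle and apocynin samples, plus nitrated BSA as a positive control. Cut the membrane and omit the primary from one half. If the bands persist, use a rabbit or directly HRP-conjugated primary for the last gel. If they disappear, use that gel to check that dithionite treatment of the membrane removes the signal, as it should for true nitrotyrosine.

If the signal is real, apocynin may not have changed nitration much. It's an unreliable NADPH oxidase inhibitor, and myeloperoxidase can nitrate proteins without peroxynitrite. DSS damage is also patchy, so sampling different regions adds scatter.

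If you injected or gavaged, check when the last dose was given. Nitrotyrosine can rebound within a day of a short-acting antioxidant, so a next-day harvest could miss a drop. That may not hold for apocynin in colon, but you can check by collecting treated and vehicle mice 30 minutes, a few hours and 24 hours after dosing.

I wouldn't read anything into the weights yet. Colon length, blinded histology and fecal lipocalin-2 will better tell you whether the drug helped. If those are flat too, revisit dose and timing, then repeat with eight to ten mice per group, taking the same distal segment from each.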